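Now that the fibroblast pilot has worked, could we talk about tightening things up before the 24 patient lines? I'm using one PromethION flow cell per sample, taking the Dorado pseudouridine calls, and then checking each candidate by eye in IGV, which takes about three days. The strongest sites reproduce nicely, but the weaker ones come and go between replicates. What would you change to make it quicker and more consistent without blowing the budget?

I would replace the IGV review with a scripted filter and spend a little on one unmodified control. Weak sites usually come and go because of sampling noise around a cutoff, which inspection can't fix. A site modified at 15% will read anywhere from about 3 to 30% with 30 reads, but about 10 to 20% with 200.

Make the control by in vitro transcription of cDNA from pooled fibroblast RNA. For one extra flow cell and some reagents, it shows where Dorado calls pseudouridine on unmodified RNA, and it serves the whole cohort. Fix the Dorado version, model and modkit probability threshold, then start by requiring 50 reads, at least 10% modification after subtracting the control's rate for the same 9-mer, and a significant excess over the control at 5% FDR. Have the script flag homopolymers, splice junctions and variants, ideally from each patient's DNA, since a U-to-C variant can distort the estimate. Tune it against your pilot decisions, except any that relied on seeing U-to-C mismatches, which on RNA004 can be nearly absent at real sites. That may not hold everywhere, so check a few known pseudouridines in your pilot. Keep IGV for about 20 spot checks and the sites you will publish, which also need independent support before you call them high confidence.

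Next, build one site list across all lines and extract counts at every site in every sample, including those below the calling threshold. Compare groups with a beta-binomial model, treating low coverage as missing data. This removes much of the apparent flickering. Match passage and confluence, and mix patients and controls within each batch.

Before buying flow cells, downsample the pilot to half its reads. If your sites of interest hold up, two lines per cell could nearly halve the flow cell bill, either by barcoding validated for RNA004 or by washing and reloading, which risks carryover and a lower second yield. If weak sites matter, keep one cell per line and measure the important ones by targeted bisulfite sequencing, which is much cheaper than more nanopore depth. Keep the POD5 files too, so you can basecall everything with the same model at the end.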